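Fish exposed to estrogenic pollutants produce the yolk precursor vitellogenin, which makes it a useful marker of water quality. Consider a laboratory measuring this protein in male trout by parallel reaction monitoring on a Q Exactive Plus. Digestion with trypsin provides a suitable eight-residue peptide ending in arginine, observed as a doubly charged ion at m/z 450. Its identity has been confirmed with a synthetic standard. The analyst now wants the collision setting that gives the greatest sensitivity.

For a peptide of this kind, the search should begin at the lowest direct collision energy (CE) the instrument accepts, which is 10. The best value is usually 10 or 12. By contrast, the conventional normalized energy (NCE) of 27 corresponds here to about 22, according to CE ≈ NCE × (m/z ÷ 500) × 0.9. A narrow search around that value misses the useful region, probably because easily cleaved peptides lose their fragments to further breakage.

The analyst raises CE by two units with each injection until the response has clearly fallen, then plots individual and summed areas for the ten or so largest fragments. There may be no rising portion at all. Such a result is properly reported as a maximum at the instrument limit.

A quantifier is then chosen for its freedom from interference in trout digest, and its own curve fixes the energy, subject to adequate qualifier signal. Triplicate comparison with NCE 27 completes the work. That check matters because the guideline has a narrow basis and is not established for lysine-terminated peptides, other charges or other instruments.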